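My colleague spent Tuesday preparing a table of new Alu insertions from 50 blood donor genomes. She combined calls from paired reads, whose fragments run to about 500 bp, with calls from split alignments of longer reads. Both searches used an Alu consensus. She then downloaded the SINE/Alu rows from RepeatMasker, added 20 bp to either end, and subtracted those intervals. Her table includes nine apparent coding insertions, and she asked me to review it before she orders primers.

Selecting only SINE/Alu rows leaves out 7SL RNA, Alu's ancestor, whose loci are labeled srpRNA and yield reads matching the consensus. Even a few such errors matter among nine coding hits. She should remove everything within 200 bp of a 7SLRNA annotation.

Her single margin also needs changing. Normal fragments entering reference Alus can generate distant false calls, so pair-only candidates need about 500 bp of clearance. Long, uniquely anchored split reads locate junctions directly and can skip that wider mask. Neither distance is firmly established, so she should check for leftover clustering beyond both boundaries.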